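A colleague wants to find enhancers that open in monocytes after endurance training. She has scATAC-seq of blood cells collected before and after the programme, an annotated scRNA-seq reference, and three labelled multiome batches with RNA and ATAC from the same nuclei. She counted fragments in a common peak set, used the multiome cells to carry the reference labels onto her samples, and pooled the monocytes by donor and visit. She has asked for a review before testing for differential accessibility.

The enhancer list depends on which cells enter the monocyte pools, so I would revisit the annotation first, using gene activity scores as the input. Peaks look reasonable because the multiome bridge removes any need for shared features. However, most peaks go undetected in a given cell, and summing by gene appears to remove enough noise to outweigh the loss of distal sites. Mislabelled cells could dilute a training effect or create a false one.

1. Count fragments over each gene body plus 2 kb upstream in the multiome and training samples, with identical coordinates and normalization. This change matters more than the choice of transfer algorithm.
2. Encode the K reference types in a matrix Y, with +1 for a cell's own type and −1 elsewhere.
3. Fit partial least squares (PLS) regression, Y ≈ X_ref B, to normalized reference RNA. Begin with K components and tune by cross-validation.
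4. Apply B to the multiome RNA and rescale X_bridge B to obtain scores S. Leave them continuous.
5. Fit a second PLS model, S ≈ Z_bridge C, where Z holds gene activity.
6. Rescale Z_query C for the training samples and assign each cell its top-scoring type.
7. Rebuild the monocyte pools and test their peak counts, pairing visits within donors. Individual enhancers still require peaks.

Support for this preference is narrow, especially for fine subtypes, and the sparsity explanation is unproven. Before step 7, map the reference and multiome labels to common categories. Let each batch act as the bridge while you predict the other two from ATAC alone, once per input. Keep the input with the lower balanced error, which is the average of the per-type misclassification rates, and look closely at mistakes involving monocytes.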